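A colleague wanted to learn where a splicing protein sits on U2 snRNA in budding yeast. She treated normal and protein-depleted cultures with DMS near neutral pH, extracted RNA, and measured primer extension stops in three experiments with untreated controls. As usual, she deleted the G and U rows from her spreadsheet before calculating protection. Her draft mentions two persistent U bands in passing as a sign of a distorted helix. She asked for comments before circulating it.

The A and C analysis can stay, but the distorted helix is not yet supported. Yeast U2 contains pseudouridines. They look like U in a sequencing ladder and appear to react more readily with DMS, so the bands could reflect the identity of the base. The evidence for this is narrow and other laboratories' findings are mixed, which is why she should test these particular sites.

First, she should restore the deleted rows and display every G and U stop that consistently exceeds background on its own track. Only a folding program's input needs those bases marked missing. She should then compare the two uridines with annotated modification sites.

Next comes carbodiimide mapping. She should react about 30 micrograms of total RNA from cultures that never received DMS with 0.17 M CMCT, in denaturing urea-bicine-EDTA buffer near pH 9, for 10 minutes at 37 °C. The precipitated RNA then needs four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4. This clears adducts from G and ordinary U while sparing those on pseudouridine N3. Primer extension beside a sample processed without CMCT reveals the sites. Stops at many Gs and Us suggest unfinished reversal, and strong natural stops cannot be scored.

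A uridine responding to both reagents is probably an accessible pseudouridine. One responding only to CMCT is probably modified but protected in the cell. A response to DMS alone would keep her structural idea open, without proving it. If she circulates the draft first, she should write "possible pseudouridines" and give local environment as the alternative.

Finally, the restored rows belong in her footprint, because protein binding can erase a strong G band. A 1.5-fold change averaged over her three experiments is a conventional threshold, although it does not demonstrate direct contact.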